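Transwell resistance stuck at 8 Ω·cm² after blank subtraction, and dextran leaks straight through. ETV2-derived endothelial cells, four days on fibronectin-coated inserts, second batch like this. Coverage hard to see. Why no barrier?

My best bet is an incomplete monolayer. A reading of 8 Ω·cm² isn't far below normal for generic endothelium, which often gives only 10 to 40, but free passage of dextran suggests holes.

Check coverage first. Calcein AM gives a quick live view, or fix an insert, stain for VE-cadherin, actin and nuclei, then cut out the membrane and mount it cells up. Look at both the center and the rim, and match what you see to these causes:

1. Bare patches mean too few cells attached or survived. Seed 100,000 to 150,000 live cells/cm² on membranes coated with about 50 µg/mL fibronectin, adding collagen IV if attachment is poor. Change medium gently and keep tips and electrodes off the membrane.
2. Compact VE-cadherin-negative islands mean unconverted cells are interrupting the sheet. Check purity by flow and enrich with CD31 or CD144 beads if it's below about 90%. If you induce iPSCs directly with dox, starting nearly confluent in plain, insulin-free DMEM/F12 may leave fewer unconverted cells. This varies between labs, so compare day 3 purity with your usual conditions.
3. Full coverage with jagged junctions points to the medium or immature cells. VEGF increases permeability, so reduce or remove it for the last 24 to 48 hours, and remove any Y-27632 after the first day. Raising cAMP with 10 µM forskolin usually tightens junctions within an hour or so.
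4. Continuous junctions point to the assay. Small dextrans cross even healthy endothelium, so use 70 kDa, keep the fluid levels equal, and sample over 30 to 60 minutes. A good monolayer should pass several times less than a coated blank.

For the next batch, use clear 0.4 µm PET inserts so you can see the cells, compare your current density with a higher one, and run HUVECs alongside. Measure resistance daily at a consistent temperature, since it may peak before day four. If HUVECs hold dextran and your confluent cells don't, give yours another week in endothelial medium before seeding. If you need resistance in the hundreds, ETV2 alone is unlikely to get you there.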